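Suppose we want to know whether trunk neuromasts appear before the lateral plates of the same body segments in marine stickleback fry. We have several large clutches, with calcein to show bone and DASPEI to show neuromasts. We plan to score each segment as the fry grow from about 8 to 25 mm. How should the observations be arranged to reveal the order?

Most people would double-stain the same fry weekly. But a recorded neuromast requires both an organ and successful labelling, and repeated DASPEI makes labelling unreliable in these fry, at least anecdotally, with results varying by lab. Older fish would also have had more exposures, so staining history and development become inseparable. It follows that exposure should be fixed at one while size varies. Check for the effect by comparing restained fry with stage-matched, newly stained siblings at every session. Follow individual plates with calcein alone, and infer the order from separate fry, each double-stained once.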